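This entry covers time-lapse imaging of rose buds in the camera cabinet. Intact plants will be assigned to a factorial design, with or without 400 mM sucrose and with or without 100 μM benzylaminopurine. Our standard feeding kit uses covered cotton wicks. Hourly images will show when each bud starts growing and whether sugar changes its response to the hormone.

1. Supply the sucrose through the leaf's central stalk, the rachis. In roses, evaporation makes sugar at 300 mM or above crystallize even along covered wicks, so expect that risk in the cabinet. Whether this lowers the dose received is unresolved.

2. Clamp a 1.5 mL reservoir beside the target leaf, clear of the camera's view. Leave only the two leaflets closest to the stem and immerse the cut tip at once. Trim every group alike so that leaf loss doesn't confound treatment.

3. Refill to keep the tip in solution. For two-week runs, remove another 0.5 cm on day seven and reimmerse.

4. Keep protected wicks for benzylaminopurine, since they work for dilute hormones.

5. Include rachis-fed mannitol to assess osmotic effects. A 300 mM solution is workable, though not an exact match.

6. Verify uptake, which images cannot show. In spare plants, give about 3% of the sucrose as ¹³C-sucrose. Report that sugar had no effect only if stems on days four and eight are enriched over those given water by rachis.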